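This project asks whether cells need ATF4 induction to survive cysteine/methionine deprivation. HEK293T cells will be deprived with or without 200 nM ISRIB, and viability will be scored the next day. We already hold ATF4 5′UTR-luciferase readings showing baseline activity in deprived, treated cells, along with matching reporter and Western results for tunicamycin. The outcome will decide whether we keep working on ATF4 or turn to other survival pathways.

Survival will be interpreted against endogenous ATF4 measured during deprivation. In this condition, ISRIB can eliminate reporter induction while only partly reducing the protein, so our tunicamycin validation is insufficient. Relying on it could lead us to dismiss ATF4 when the cells still had enough to survive. Evidence for the gap comes from one cell line and dose, with unmatched sampling times, so we will measure its size ourselves.

1. We will prepare unstressed, deprived and tunicamycin-treated cultures, each with vehicle or ISRIB, in independent replicates. Luciferase and Western samples will both be taken at six hours, with parallel cultures kept for viability.

2. We will confirm that ISRIB blocks the tunicamycin response, which establishes that the compound is active. Phosphorylated eIF2α should persist because the drug acts downstream of it.

3. We will examine reporter fold induction before normalizing. If it is small, a return to baseline will count as weak evidence of a complete block.

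4. We will quantify ATF4 bands within the linear range and correct for loading. For each stress and readout, inhibition will be (S − I)/(S − U), with S denoting stress alone, I stress plus ISRIB, and U unstressed cells. Estimates will be flagged as unreliable when S − U approaches replicate variation.

5. We will report the two estimates separately. The Western will determine every statement about ATF4 protein.

6. If protein remains elevated, we will titrate ISRIB to look for a plateau and measure ATF4 mRNA and protein decay. A luciferase control without the upstream open reading frames will test whether deprivation limits synthesis generally.

7. We will then interpret viability. Unchanged survival with residual ATF4 will be considered inconclusive and will not justify leaving the pathway. Unchanged survival with protein held at baseline would argue against a need for induction, provided later blots confirm sustained suppression. Reduced survival would support a role, subject to confirmation by ATF4 depletion, since ISRIB also affects translation of other messages.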